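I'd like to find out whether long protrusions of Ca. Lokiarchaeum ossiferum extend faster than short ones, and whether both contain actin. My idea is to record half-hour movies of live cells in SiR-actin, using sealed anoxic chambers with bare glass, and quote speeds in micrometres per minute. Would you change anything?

Yes. Swap to original FastAct, which lights up actin in this archaeon's bodies and protrusions. Both SiR-actin and FastAct_X scarcely label it. Stain at 1:1,000 for three hours or more, excite at 640 nm, and confirm that partner bacteria and probe-free cells remain dark.

Use those images only to see which protrusions contain actin. Measured growth in FastAct movies of L. ossiferum falls by roughly half, though the dye isn't proven responsible. Compare the speeds of long and short protrusions in a separate, unstained chamber under phase contrast.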